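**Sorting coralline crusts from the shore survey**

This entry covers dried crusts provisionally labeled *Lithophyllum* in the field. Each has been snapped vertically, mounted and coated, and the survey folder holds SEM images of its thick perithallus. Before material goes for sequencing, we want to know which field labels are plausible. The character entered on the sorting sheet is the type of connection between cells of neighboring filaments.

Use the routine perithallial images. They can mislead when the character is primary crystallite shape, because a *Lithophyllum* with rhomboidal plates may look granular there. That job calls for hypothallus, either basal or overgrowing an old conceptacle, and for a check against sequenced references, since labs report mixed results. This sheet records cell connections, which remain recognizable whatever shape the crystallites take.

1. Select fields with several adjacent filaments broken open, because the connections cross their shared side walls.
2. Look for small, discrete secondary pit connections and for broad openings where cells have fused. The distinction helps separate coralline groups.
3. Disregard jagged holes and tunnels, since breakage and boring organisms can imitate fusions.
4. Confirm the result in several fields, because a single break may miss the connections. The abundant perithallus makes this easy.
5. Keep the provisional label where secondary pits prevail, as expected in *Lithophyllum*, and flag crusts with widespread fusions for review.
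6. Send the material for sequencing, because connections alone cannot identify a species.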